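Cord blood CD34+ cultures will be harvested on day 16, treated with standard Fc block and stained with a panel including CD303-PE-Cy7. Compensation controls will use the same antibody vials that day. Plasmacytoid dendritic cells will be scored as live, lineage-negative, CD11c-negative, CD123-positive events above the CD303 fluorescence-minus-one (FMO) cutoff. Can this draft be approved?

Tandem dyes vary between lots, but same-vial compensation covers that. The weakness is measuring a reagent against its absence, which counts what any similar material would do as specific action. Even unrelated protein partly rescues enzyme-deficient beetle larvae, probably as food, so vehicle alone overstates a replacement enzyme's catalytic benefit.

Here, stray antibody binding would inflate the score unseen by the FMO. CD123-intermediate cells can appear CD303-positive despite standard blocking, probably through CD64. Please amend the draft.

1. Compare the standard block with human IgG plus TruStain FcX and, for this tandem, IgG plus monocyte blocker.
2. Use 2.5 µL each in 50 µL initially, titrating IgG. Stain without washing after 15 minutes at room temperature.
3. Adopt whichever best removes intermediate-cell signal while sparing CD123-high staining, and score only CD123-high cells retaining CD303.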